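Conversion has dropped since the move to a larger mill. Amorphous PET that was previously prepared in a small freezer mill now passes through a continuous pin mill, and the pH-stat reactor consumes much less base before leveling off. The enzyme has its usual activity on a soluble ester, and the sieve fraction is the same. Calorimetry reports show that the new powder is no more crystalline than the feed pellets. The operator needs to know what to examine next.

The heat-capacity step at PET's glass transition comes only from the mobile amorphous fraction, which enzymes attack readily. Milling can shift some of this into a resistant rigid amorphous fraction, and a crystallinity report counts both simply as noncrystalline.

To diagnose the problem, reopen replicate, calibrated first-heating curves for feed and powder. Extend the lower and upper baselines to the middle of the transition, and divide their distance in W/g by the scan rate in K/s. If neighboring peaks intrude, use a modulated scan's reversing signal. Divide the resulting ΔCp by 0.405 J/(g·K) for the mobile fraction, then subtract that and the crystalline fraction from one for the rigid fraction. Reject powder showing a mobile loss and rigid gain beyond measurement uncertainty.

To correct it, freeze the feed in liquid nitrogen and keep it cold throughout milling.

Evidence on how much conversion this costs is thin, and bulk scans can overlook surface damage. Confirm the cause by hydrolyzing equally sieved cooled and uncooled powders and seeing whether conversion tracks the mobile fraction.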